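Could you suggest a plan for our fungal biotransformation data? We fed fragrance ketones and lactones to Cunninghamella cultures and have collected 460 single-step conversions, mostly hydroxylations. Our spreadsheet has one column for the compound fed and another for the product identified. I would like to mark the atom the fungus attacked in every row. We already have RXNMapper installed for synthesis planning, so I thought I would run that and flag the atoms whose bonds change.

Begin with maximum common substructure (MCS) alignment instead. Your rows give no source for the added oxygen, and RXNMapper can fill the new hydroxyl with an existing carbonyl oxygen, falsely flagging the ketone too. That probably explains why it produces markedly fewer exact labels on such pairs. LocalMapper performs much like MCS, so it is also reasonable. This ranking rests on limited evidence, so label some random rows yourself and tally exact, partial and neighbour-only agreement separately for each tool. In the partial matches, look for original atoms placed inside added groups.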